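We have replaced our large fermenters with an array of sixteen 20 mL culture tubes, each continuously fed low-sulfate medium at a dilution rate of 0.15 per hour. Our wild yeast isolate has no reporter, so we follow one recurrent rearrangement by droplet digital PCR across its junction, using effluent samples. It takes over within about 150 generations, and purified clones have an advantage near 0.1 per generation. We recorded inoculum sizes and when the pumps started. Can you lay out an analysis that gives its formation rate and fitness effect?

The usual analysis fits a Wright–Fisher model with matched effective population size, but under selection this strong it can overestimate the rate three- to fivefold, with credible regions that exclude the truth. Your tubes are small chemostats, with overlapping generations, nutrient-dependent growth and a start-up phase, all of which it omits. The rate absorbs the timing error while the selection coefficient, s, stays right, so neither a close fit nor your clone assays would warn you.

1. Model the ancestor, the rearrangement and other beneficial mutants with gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here g is growth rate, r its maximum, x cell density, S and S₀ tube and feed sulfate, k the half-saturation constant, D dilution rate and Y yield. Use s = ln(2) × (r_variant/r_ancestor − 1).

2. Starting at inoculation, draw Poisson counts of divisions, washouts and mutations over short intervals. Count generations of ln(2)/D, about 4.6 hours, from the same moment your records do.

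3. Generate 10,000–100,000 trajectories from broad log-uniform priors and train a spline-flow neural posterior estimator. Confirm stability with independent training sets.

4. Fit every tube individually. Keep only the initial sweep if later reversals spoil the early fit, and vary the competitors' assumed rate and benefit.

5. Before using any Wright–Fisher result, simulate your tubes with known parameters near your estimates and fit both models. Record estimated-to-true rate ratios and interval coverage. Testing Wright–Fisher on its own simulations conceals the bias.

6. Report s with the chemostat rate, or with the Wright–Fisher rate divided by your measured ratio. Failing both, divide the estimate by four, its lower limit by five and its upper limit by three, and label the correction approximate.

Those factors rest on thin evidence and may differ for your tubes, which makes step 5 important. Even the chemostat rate is model-dependent and lacks direct confirmation.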